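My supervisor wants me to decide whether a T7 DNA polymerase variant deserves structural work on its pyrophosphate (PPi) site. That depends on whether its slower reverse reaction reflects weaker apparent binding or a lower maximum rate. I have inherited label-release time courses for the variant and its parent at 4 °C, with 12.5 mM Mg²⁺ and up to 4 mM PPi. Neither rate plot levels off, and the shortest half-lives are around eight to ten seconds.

I should extend both titrations to 12 mM before deciding, adding Mg²⁺ last to enzyme, DNA and PPi. Truncated curves confound affinity with maximum rate. Although Mg-PPi solubility is roughly 5 mM, precipitation needs about 30 seconds, and I will check by turbidity that several half-lives fit.

I will compare fits to k = kmax[PPi]/(Kd,app + [PPi]) without metal occupancy scaling, which would distort them if nucleotide release limits the rate. That is untested for this variant, so any downturn means repeating with more magnesium before I blame its PPi site.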